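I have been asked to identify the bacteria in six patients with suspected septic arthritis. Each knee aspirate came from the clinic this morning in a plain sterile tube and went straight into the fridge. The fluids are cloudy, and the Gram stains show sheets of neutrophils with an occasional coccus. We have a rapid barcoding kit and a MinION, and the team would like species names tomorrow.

Most people would begin by removing the human cells, and I should check whether that suits these samples.

It would be a poor default for flagged blood culture bottles. In those, growth has usually made the DNA mostly microbial, so depletion offers only about 1.6 times the useful data and may leave impurities that kill pores. I would put such broth straight into an inhibitor-removal kit.

These aspirates, however, were never incubated. Nothing has enriched the bacteria, and each neutrophil carries roughly a thousand times as much DNA as a coccus, or more. The best possible gain is 1/(1−h), where h is the human fraction of bases. If h is 0.99, that is a hundredfold, which could decide whether I detect anything.

I will therefore deplete as usual, then extract the DNA alongside a negative control. I will measure concentration by fluorometry and check both absorbance ratios before making libraries. After sequencing, I will filter out the remaining human reads and compare my identifications with routine culture.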